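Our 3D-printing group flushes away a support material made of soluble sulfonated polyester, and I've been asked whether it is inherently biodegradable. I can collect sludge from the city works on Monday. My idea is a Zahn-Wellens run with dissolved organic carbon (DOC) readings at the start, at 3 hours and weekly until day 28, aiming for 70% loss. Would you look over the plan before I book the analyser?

A quick pass on DOC could label your support material biodegradable when much of it has merely left solution. In urban sludge, this kind of polyester can clear the 3-hour adsorption check and lose over 70% of its DOC while only about a third biodegrades.

Book pressure-sensor bottles with NaOH traps too, and measure oxygen uptake and DOC in the same set, leaving ample headspace oxygen. Divide blank-corrected uptake by theoretical oxygen demand. Give your group a pass only at 60% or above, and list the DOC loss as removal.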